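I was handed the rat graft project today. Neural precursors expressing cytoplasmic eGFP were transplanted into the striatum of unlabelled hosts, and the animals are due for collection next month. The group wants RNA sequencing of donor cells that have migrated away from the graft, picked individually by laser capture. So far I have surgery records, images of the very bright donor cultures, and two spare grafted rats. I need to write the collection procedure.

Most people would snap-freeze a brain first, then reach for paraformaldehyde when the cells looked faint. That would cost me RNA yield and quality, and bright soluble eGFP can stay visible without fixation if the brain gets sucrose before freezing.

The mouse recipe is 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS by perfusion, followed by a cold overnight soak in 30% sucrose in PBS. I will need larger perfusion volumes for rats. I will freeze in −40 °C isopentane, store at −80 °C, and cut at 8 µm. Slides will get one minute each in 70%, 95%, 100% and 100% ethanol, five minutes in xylene twice, and at least an hour of vacuum, with capture inside three hours.

The evidence comes from mouse microglia, so I cannot assume it transfers. One spare rat will tell me whether donor cells show on a completely dry slide and whether leftover tissue has an RNA integrity number above 8. Only if that fails will I consider fixing or rapid immunolabelling.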